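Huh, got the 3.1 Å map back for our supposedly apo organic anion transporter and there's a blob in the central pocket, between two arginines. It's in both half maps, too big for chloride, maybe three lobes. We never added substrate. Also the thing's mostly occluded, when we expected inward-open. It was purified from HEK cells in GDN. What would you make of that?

You've most likely caught a co-purified metabolite, which would explain both the density and the occlusion. Three lobes between two arginines make citrate my first guess, followed by a dicarboxylate such as alpha-ketoglutarate, particularly if your transporter uses it as a counter-substrate. Shape alone won't identify it at 3.1 Å.

The other serious candidate is something you added incidentally, so check the medium and every buffer for citrate, phosphate, sulfate, HEPES or MES, plus any butyrate or valproate used during expression. Check for TCEP too: it has three carboxylate arms and, despite its bulk, can bind a carboxylate transporter at millimolar concentrations. It may not bind yours, but if it was present, make grids without it or with mercaptoethanol and see whether the blob goes. GDN or lipid is less likely unless the blob grows a tail at lower contour. If it sits on an imposed symmetry axis, refine in C1 before trusting the lobes.

Start with the particles you have. Run focused 3D classification without alignment, using a transmembrane mask and four to six classes. If the occluded classes contain the blob and an inward-open minority lacks it, that's good evidence that binding and closure go together. Then fit the candidates and compare their contacts and fit to the half maps.

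For identification, extract about 50 to 100 µg of protein with cold 80% methanol and request negative-mode LC-MS for polar organic acids, with standards. Include the final buffer and, ideally, an unrelated membrane protein purified the same way. Test enriched compounds and any suspect additives by thermal shift at 0.1 to 10 mM and matched pH, then by transport or competition. Single arginine mutants should weaken binding at this site.

For a true apo structure, leave out any suspect additive and try long washes on the affinity resin with 300 to 500 mM NaCl, briefly at room temperature if the protein tolerates it. If transport is sodium-coupled, use potassium or choline chloride, since sodium may lock the ligand in. Failing that, displace it with a known inhibitor, which may also give you an open state.

Until you have chemical evidence, describe the structure as having no added substrate and leave the density unassigned. Freeze some of this exact prep now, since the next may not carry the same passenger.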